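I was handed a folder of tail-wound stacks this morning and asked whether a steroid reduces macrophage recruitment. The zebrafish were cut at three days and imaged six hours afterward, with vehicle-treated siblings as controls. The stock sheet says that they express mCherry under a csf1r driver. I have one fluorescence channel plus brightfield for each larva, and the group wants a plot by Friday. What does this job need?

Red counts at this hour can mislead when the line is mpeg1:mCherry (gl23), because some neutrophils light up too. With those fish, I would want mpx:GFP alongside and would call evenly double-colored cells neutrophils. These larvae use csf1r, however, which does not show that neutrophil overlap, so the existing channel is enough. I will count red cells between the end of the vascular loop and the cut, exclude pigment cells as usual for this reporter, and compare the per-larva totals between steroid and vehicle.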